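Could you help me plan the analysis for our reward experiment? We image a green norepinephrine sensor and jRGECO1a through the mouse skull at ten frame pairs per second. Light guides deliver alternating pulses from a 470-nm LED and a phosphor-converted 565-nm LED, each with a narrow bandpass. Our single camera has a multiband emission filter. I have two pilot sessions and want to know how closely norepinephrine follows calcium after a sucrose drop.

Check your red frames before collecting more sessions. Your 565-nm LED has a second emission peak near 425 nm, where its bandpass may no longer block. Any escaping violet light excites the norepinephrine sensor, and your emission filter passes the resulting fluorescence. Alternating the LEDs therefore does not guarantee separation, and the signals could look more synchronous than they are.

First, put a 450-nm longpass in the 565-nm excitation path. Image a green-only specimen under that LED with and without it, keeping power and exposure fixed. Dimming beyond the filter's normal transmission loss reveals a leak, in which case you should repeat the pilots. There is no dependable general figure for its size.

Next, with the longpass installed, image purified red protein and buffer at your working settings. The slope of blank-subtracted 470-nm against 565-nm fluorescence gives C. If red contamination is appreciable beside your green signal, calculate F470 − C × F565 before ΔF/F.

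Finally, inspect the cross-correlation. A negative dip at zero lag suggests excessive subtraction, but do not aim for zero correlation, since the signals may truly covary.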